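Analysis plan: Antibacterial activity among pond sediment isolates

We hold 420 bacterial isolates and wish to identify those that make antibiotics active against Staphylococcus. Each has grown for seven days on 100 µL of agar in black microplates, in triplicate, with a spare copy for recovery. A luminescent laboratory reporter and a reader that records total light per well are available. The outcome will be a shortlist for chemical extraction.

The reporter will be added in broth. In an agar overlay, poorly diffusing antibiotics can spare cells at the wall, and this glowing rim makes a producer appear inactive. Even 1% of the normal signal can far exceed background.

We will grow the reporter to an OD600 of 0.4, adjust it to 5 × 10^7 CFU/mL, dilute it 1:100 in nutrient broth and add 100 µL per well. Plates will be kept humid at 30°C and read at 24 and 48 hours.

A hit must read at or below the mean of reporter-free blanks plus four standard deviations (SD). Partial dimming will not count, because competing nonproducers also cause it. Known nonproducers and a known hydrophobic-antibiotic producer must fall on opposite sides of this cutoff.

Using reporter-only wells, we will aim for Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean).

Hits will remain unranked and provisional until confirmed by inhibition zones or extract tests, since competition or strong acidification can also darken wells. Inconsistent replicates will be flagged. Weak producers will be missed.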